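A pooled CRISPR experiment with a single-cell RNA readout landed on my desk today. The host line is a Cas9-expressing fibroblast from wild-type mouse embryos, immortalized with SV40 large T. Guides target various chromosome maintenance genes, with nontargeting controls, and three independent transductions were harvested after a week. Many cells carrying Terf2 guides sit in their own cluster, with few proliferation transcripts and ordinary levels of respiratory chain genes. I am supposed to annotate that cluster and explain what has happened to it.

I nearly typed "p53-independent arrest" on the strength of the large T. That label needs evidence I don't have. Large T inhibits the protein, but nobody removed the gene, and losing TRF2 exposes many chromosome ends for days. A signal that strong can probably outrun the inhibition. My working prediction should be that p53 targets are up, with Cdkn1a prominent and Mdm2 rising by an amount I can't guess.

I'll begin by confirming that our stock still has intact Trp53. Then I'll sum counts within each transduction, separately for Terf2 guides and nontargeting guides, and compare those groups. Grouping by guide avoids selecting cells for the very expression pattern I want to test.

Next I'll rank genes by signed statistic and run enrichment for Hallmark p53 and a senescence set. Cdkn1a alone won't persuade me, since it has other inducers. I want to see Mdm2 and Gdf15 moving with it.

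Carrying a guide doesn't guarantee a knockout, and unedited cells will keep multiplying and weaken the average. I'll request single-guide cultures for TRF2 and RAP1 blots, a colony assay to reveal escapers, and qPCR against controls to settle the magnitude.

Only then will I interpret the quiet respiratory genes. If the p53 program is on, I can't explain them by saying that large T silenced it. Ideally we would check that negative in primary cells. If anyone measures oxygen consumption, I'll have them divide by citrate synthase activity, because bigger cells can respire more simply by holding more mitochondria.

The basis for my prediction is thin, and I wouldn't extend it to guides that cause only mild damage. Large T may also be trimming the response. If the targets agree, I'll label the cluster "arrested, with p53 targets induced" and leave claims of dependence until we have knocked out Trp53 too.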